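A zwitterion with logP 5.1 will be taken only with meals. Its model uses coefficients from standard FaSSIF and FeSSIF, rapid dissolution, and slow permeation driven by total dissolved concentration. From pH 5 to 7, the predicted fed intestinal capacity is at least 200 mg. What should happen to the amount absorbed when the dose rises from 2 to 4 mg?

The capacity comes from simplified media, and micelles of different composition can hold different amounts of drug. For a lipophilic zwitterion, oleic acid with cholesterol can move fed solubility about fourfold either way, depending on pH. Oleic acid can also halve fasted solubility, so standard coefficients may understate a food effect.

Such shifts may occur here, but they matter only if solubility limits uptake. No fasted prediction is wanted, and even a fourfold fall leaves room for 50 mg, over twelve times the larger dose. Both doses dissolve fully, and permeation sets the fraction absorbed. The standard coefficients will serve, and the amount absorbed should double.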